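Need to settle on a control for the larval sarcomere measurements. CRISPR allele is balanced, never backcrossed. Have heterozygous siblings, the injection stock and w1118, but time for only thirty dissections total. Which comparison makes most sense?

I'd use the injection stock, with fifteen larvae against fifteen homozygous mutants. Without backcrossing, it is your closest match to the chromosome carrying the allele, provided that chromosome came from the injection stock, so check the crossing scheme.

The heterozygous siblings share a vial with the mutants, but they also carry the balancer and its mutations. That is especially awkward with TM6B Tb, which changes larval body shape and can itself shorten sarcomeres. They would be a better choice after an outcross that removes the balancer. I'd only choose w1118 if the allele was made in that background.

This comparison won't exclude a second mutation on the edited chromosome. If you have a deficiency or an independent allele, use your allele over that as the mutant group, and the injection stock crossed to the same line as the control. That covers most recessive passengers with no extra dissections. Otherwise, plan a rescue later.

Raise both groups at matched density and take similarly sized wandering larvae of one sex from at least three vials each. Have someone code them, pin both genotypes in each dish in calcium-free saline, and measure the same muscle and segment, averaging to one value per larva. Bigger larvae tend to have longer sarcomeres, so compare within a preset fibre-length window that both groups cover, such as 400–500 µm for muscle 6. The size effect may not hold everywhere, so check by plotting sarcomere against fibre length in each genotype. Fifteen each gives you reasonable power for a difference of about one standard deviation.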